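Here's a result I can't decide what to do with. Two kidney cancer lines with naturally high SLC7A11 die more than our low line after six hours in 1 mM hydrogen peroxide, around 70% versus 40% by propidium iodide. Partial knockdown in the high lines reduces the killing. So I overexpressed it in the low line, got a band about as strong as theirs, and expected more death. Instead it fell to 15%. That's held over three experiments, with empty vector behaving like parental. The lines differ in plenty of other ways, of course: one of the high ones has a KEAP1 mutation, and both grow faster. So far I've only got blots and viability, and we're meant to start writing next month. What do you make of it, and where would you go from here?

I'd believe the result. My best bet is that your overexpressor transports less cystine than the high lines despite the matching band. Added SLC7A11 tends to give less uptake per unit of protein than endogenous SLC7A11, probably because it must compete with other transporters for SLC3A2 to reach the surface. Moderate uptake supplies glutathione and protects, whereas very high uptake drains NADPH for cystine reduction just when peroxide clearance needs it, causing disulfide stress. That would also explain why partial knockdown protects your high lines.

The next possibility is that transport is equal but the high lines have less NADPH to spare. Faster growth could also deplete glucose, so match density at treatment and use fresh, pyruvate-free medium, since pyruvate destroys peroxide. KEAP1 alone is a weak explanation because only one line has the mutation.

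First, measure five-minute radiolabelled cystine uptake per cell across all three parental lines, the overexpressor and the knockdowns, with and without 10 µM erastin. Use unstressed cells, since peroxide raises uptake. A glutamate release kit will do if you can't use isotopes. If the overexpressor is intermediate, make several higher expression levels, pick the one whose uptake matches the high lines even if its band looks too strong, and see whether protection turns into killing. Adding SLC3A2 may also close the gap, and tests the unproven competition idea better than blotting for it, since abundant SLC3A2 may already be occupied. If uptake already matches, cell background is the likelier explanation, and I'd test whether lowering glucose to about 1 mM removes the protection.

In parallel, test whether the high lines really die of disulfide stress. Measure NADPH/NADP+ and glutathione at one to two hours, before cells become leaky, plus cystine if you have LC-MS, extracting with N-ethylmaleimide. Acute erastin or low-cystine medium should rescue them, while 1 to 2 µM ferrostatin-1 should not. Titrating cystine from zero to 200 µM is especially useful, because best survival at an intermediate dose would show both effects within one line.

Uptake and rescues should fit into a month. If they don't settle it, you can still write that SLC7A11 has opposite effects on peroxide sensitivity in different lines, ideally backed by a second knockdown reagent, and leave the mechanism as a proposal. Only call the lines matched if their uptake is.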